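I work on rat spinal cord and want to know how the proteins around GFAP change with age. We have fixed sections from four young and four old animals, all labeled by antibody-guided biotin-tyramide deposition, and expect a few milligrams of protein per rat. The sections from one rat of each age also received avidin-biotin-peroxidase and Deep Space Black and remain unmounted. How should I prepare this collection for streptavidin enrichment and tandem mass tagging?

Tyramide attaches biotin covalently, whereas avidin binds noncovalently and probably lets go in hot detergent. Setting the stained cords aside would therefore likely waste two animals. Process all eight individually, with sonication and one hour at 99 °C in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then enrich at 2% SDS. Support comes only from mouse brain, so first compare stained and unstained sections from one rat. If they agree, retain both stained animals, checking that their raw totals and principal component positions resemble those of their age-mates.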